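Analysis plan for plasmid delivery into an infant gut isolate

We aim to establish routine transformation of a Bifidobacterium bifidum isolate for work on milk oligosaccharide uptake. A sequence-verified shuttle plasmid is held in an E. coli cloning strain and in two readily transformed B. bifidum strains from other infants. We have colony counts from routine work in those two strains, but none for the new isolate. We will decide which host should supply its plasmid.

The default source will be dam⁻ dcm⁻ E. coli, retransformed with the verified construct. Neither B. bifidum candidate derives from the recipient or has a confirmed matching methylome. We will not presume partial protection, because another strain's methylation can reduce transformation below that of unmethylated DNA. Evidence on the frequency of this effect is limited, so we will measure it directly.

One batch of recipient cells will receive 1 µg of plasmid from each candidate or from the default source, in triplicate, with no-DNA controls. Pulsing, recovery and selection will be identical throughout.

Efficiency will equal colonies / (micrograms used × fraction plated). Each candidate will be reported relative to unmethylated DNA and adopted only if it is clearly better. An ambiguous result will leave the default in place. Existing counts from the two candidates will be excluded because they do not measure this recipient's barriers.

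If all yields are inadequate, we will check replicon compatibility and consider removing recognition sites or constructing a restriction-deficient derivative of the recipient that retains its methylation.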